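When does a label become a participant? I have been reading about probes that crosslink to a drug's RNA targets. Building in the capture tag can bring down enough unrelated RNA to hide the real target, probably because the tag or its linker binds RNA weakly.

Likewise, two peptides forming a fibre can seem to mix differently when their dyes are exchanged, probably because each dye disturbs their packing. In both cases, the reporter alters the contacts being reported.

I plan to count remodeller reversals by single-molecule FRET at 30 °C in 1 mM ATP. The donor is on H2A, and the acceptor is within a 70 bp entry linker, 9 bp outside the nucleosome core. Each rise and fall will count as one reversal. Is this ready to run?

My label also goes where contacts matter, and bulk there can hinder movement. The acceptor must enter tightly wrapped DNA, so it might snag and slip back, and I would count failed attempts as reversals. That mechanism is unproven and labs' results differ, so I need to test my construct.

First I'll run native-gel sliding assays on it beside unlabelled and exit-labelled nucleosomes, comparing product positions and fractions shifted. If it lags, I can't call the resets natural reversals. Separately, binding alone can give about half the rise and equally frequent resets. I'll therefore record nucleosomes alone, with enzyme, and with enzyme plus a non-hydrolysable analogue, crediting hydrolysis only with the excess.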